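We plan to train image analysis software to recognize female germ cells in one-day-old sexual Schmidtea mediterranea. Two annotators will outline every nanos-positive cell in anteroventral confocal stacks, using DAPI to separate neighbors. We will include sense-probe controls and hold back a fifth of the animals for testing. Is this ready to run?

Your ground truth rests on one molecule belonging to one thing. When it also occurs elsewhere, perfectly real signal gets the wrong name. The protein MPP8, for instance, is used to locate the silencing complex HUSH, yet also occupies sites without it.

Your annotators would similarly label every nanos-expressing cell as germline. The software would learn their mistake, and both controls and test set would approve.

About 60% of these anteroventral cells lack piwi-1 and are probably somatic, so female counts come out roughly 2.5-fold high, unlike dorsolateral male counts. Before starting, add piwi-1 in a separate channel. Don't rely on klf4l, which marks only about 56% of female germ cells. Annotate a germ cell only where nanos and piwi-1 surround the same nucleus in one section, and give nanos-only cells their own class.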